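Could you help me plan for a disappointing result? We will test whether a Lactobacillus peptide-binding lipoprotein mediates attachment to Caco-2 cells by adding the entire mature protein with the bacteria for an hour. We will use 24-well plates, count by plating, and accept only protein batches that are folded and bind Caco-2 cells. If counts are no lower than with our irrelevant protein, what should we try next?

Most people would blame misfolding, but your batch criteria already cover that. I am more interested in your use of the entire molecule when only one of its possible binding partners will have been tested. Anything that can hold two surfaces at once may recruit more particles than it excludes.

In your wells, protein bound to Caco-2 cells could also capture lactobacilli. Those extra colonies would offset or overwhelm the ones lost through competition, and you might write off a protein that the bacteria really use.

So look next at whether it binds intact bacteria. Full-length protein of this kind can tether them well enough to multiply adhesion by ten or more. Use tagged protein and flow cytometry, including an antibody-only sample. If it binds, let a predicted structure guide you to the substrate-binding domain, and express that without the N-terminal region. Adjust the boundaries until bacterial staining is at background and Caco-2 binding is preserved.

Repeat the competition with this fragment, beginning at 0.1–10 µg/ml, and keep the full-length and irrelevant proteins on the same plate. Move to another cell line if the verified fragment still has no effect at a dose that saturates the cells.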